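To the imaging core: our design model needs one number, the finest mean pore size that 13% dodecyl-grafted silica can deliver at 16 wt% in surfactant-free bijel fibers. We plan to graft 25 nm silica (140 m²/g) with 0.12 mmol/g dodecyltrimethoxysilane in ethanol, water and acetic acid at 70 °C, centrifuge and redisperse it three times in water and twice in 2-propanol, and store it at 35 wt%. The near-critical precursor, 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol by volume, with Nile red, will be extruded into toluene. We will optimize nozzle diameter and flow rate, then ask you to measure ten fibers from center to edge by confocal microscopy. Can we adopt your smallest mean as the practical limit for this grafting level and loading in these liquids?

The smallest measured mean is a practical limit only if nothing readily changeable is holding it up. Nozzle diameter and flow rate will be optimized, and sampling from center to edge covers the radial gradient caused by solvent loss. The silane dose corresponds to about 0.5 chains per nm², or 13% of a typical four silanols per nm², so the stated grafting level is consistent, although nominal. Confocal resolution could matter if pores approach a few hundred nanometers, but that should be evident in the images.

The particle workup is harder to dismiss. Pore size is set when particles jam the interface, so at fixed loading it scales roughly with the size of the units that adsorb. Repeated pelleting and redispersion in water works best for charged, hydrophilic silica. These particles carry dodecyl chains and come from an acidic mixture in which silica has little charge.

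Nothing later in the procedure deliberately restores that charge. No base is added and no pH is measured, so the particles enter 2-propanol in whatever state the washes happen to leave them. A minimum obtained from that single, accidental state cannot be assumed to hold for every preparation with the same grafting and loading.

That is as far as the recipe can be argued. It does not show whether the aqueous state survives the solvent exchange, or whether more charge would help or hinder jamming. Those points rest solely on experimental results, which are so far few. The washed dispersion stays near pH 3, its low ionization persists in alcohol, and the pores come out around ten times coarser than when it is first brought to about pH 8. The mechanism remains unproven, so the finding should not be stretched to other formulations.

The smallest mean from this plan should therefore not be adopted. After the third water wash, bring half the batch to a measured pH of 8 with 0.1 M NaOH, then transfer both halves to 2-propanol as planned. Check both by light scattering, since clustering could also affect pore size. Compare their fibers from center to edge at 16 wt%, optimize extrusion for the finer half, and report its mean as the finest size demonstrated.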